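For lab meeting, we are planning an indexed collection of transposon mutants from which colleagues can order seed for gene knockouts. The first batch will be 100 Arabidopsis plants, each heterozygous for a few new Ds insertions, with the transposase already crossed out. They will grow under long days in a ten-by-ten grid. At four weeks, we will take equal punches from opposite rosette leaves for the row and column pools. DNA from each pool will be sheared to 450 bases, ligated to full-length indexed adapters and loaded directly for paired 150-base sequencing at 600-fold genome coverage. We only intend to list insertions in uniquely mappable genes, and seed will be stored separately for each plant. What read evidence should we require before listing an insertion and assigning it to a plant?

Let's start with what a real insertion should look like. Each pool holds ten diploid plants, so a heterozygous insertion occupies one of 20 chromosome copies. That gives us 600 divided by 20, or 30-fold coverage at each junction. If we need 20 bases on either side to recognize it, about 110 of 150 read positions qualify, leaving 30 × 110/150, or about 22 split reads per end in each pool.

Could we be detecting leaf sectors that never reach the seed? With the transposase gone, the insertions should be inherited and stable, and the row and column samples come from different leaves anyway.

Ligation could join Ds to unrelated DNA, but such accidents should not repeatedly hit the same base in two separate libraries. There is no library PCR to amplify them, either. Index hopping could put a true junction in the wrong pool, but it should contribute stray reads against dozens in the right one. Unequal punch yields have a comfortable margin at this depth, and we have already excluded ambiguous mapping.

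We haven't established that every insertion is unique to one plant, since relatives could share one. However, that would show itself as extra positive pools. Two rows and two columns give four possible addresses, so we would simply leave those cases unassigned.

So we can use ordinary row and column matching. We should require the same uniquely mapped insertion in exactly one row and one column, with at least five independent fragments in each, including split reads that fix the junction, and only trace counts elsewhere. Across the two pools, we should normally see both Ds ends flanking the expected eight-base target duplication.

We can be quite confident that this will place most insertions correctly. For those that are shared or show only one end, we should hold the listing until junction PCR on the candidate plants settles it.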